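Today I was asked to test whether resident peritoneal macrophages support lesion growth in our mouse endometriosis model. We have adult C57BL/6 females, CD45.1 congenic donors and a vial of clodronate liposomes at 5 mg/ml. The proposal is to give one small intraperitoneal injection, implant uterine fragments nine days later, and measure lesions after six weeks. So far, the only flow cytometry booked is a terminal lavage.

That lavage cannot tell me which macrophages I removed. Liposomes leave the abdomen in lymph and enter the circulation, so I should expect most Kupffer cells to disappear by the next day. The omentum may lose some macrophages too, and I cannot exclude either tissue as an influence on lesions.

I will still use 0.0625 mg per mouse, made from 12.5 µl of stock brought to 250 µl with PBS. It should clear the F4/80-high cavity cells without obvious neutrophilia, though a quiet cavity gives me no assurance about other organs.

My biggest change is to book treated and control cohorts for 24 hours, implantation day and week six, taking liver and omentum alongside lavage. If I skip the first cohort, refilling could hide the whole event.

For liver, I will draw the F4/80-high, CD11b-intermediate gate with no TIM4 requirement, then record both cell number and the proportion carrying TIM4. A full compartment with a lower proportion means that recruits have moved in. CLEC4F will not settle this, since they acquire it. For omentum, I will divide by CD102 first, as the positive subset normally holds most of the TIM4-positive cells.

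Six weeks gives recruits time to gain TIM4 themselves. I therefore need fate mapping or shielded bone marrow chimeras to avoid underestimating late replacement.

To test causation, I will return 100,000–200,000 purified CD45.1 cavity macrophages to a depleted group on day eight and see whether lesion growth is restored. I must look for them in the omentum as well, because they can settle there after depletion. If this arm proves impossible, my conclusion will refer to macrophage loss in multiple tissues.

These expectations rest on limited evidence, especially for the omentum, so I will measure what our vial does. I have no grounds to assume that diluting it further would protect the liver.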